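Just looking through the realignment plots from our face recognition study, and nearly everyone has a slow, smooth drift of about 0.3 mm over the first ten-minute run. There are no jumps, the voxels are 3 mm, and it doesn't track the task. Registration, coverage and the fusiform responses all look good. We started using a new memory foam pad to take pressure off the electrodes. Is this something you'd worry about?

No, I wouldn't worry. A smooth 0.3 mm drift is a tenth of a voxel and is unrelated to your task, so realignment and the usual high-pass filter and motion regressors will handle it.

It's most likely the head settling as the memory foam warms and compresses, though scanner warm-up can produce a similar apparent drift. Settling usually shows along the direction the head sinks, and eases in later runs.

Keep the pad and keep the data. If you'd like flatter plots, have people lie on it for five to ten minutes before the first functional run, for example by doing the structural scan first.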